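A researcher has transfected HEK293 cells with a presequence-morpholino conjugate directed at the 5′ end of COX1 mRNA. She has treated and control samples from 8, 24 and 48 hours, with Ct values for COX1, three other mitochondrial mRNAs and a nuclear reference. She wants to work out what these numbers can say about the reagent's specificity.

Each PCR cycle ideally doubles the product, so starting abundance is proportional to 2^(−Ct). Subtracting the reference Ct, and then the same difference in controls, gives fold change as 2^(−ΔΔCt).

Against the nuclear reference, COX1's fold change is G × S, where G affects all mitochondrial transcripts and S affects only COX1. The untargeted mRNAs estimate G, so normalizing to them isolates S.

Since morpholinos cannot cleave, one might assume S = 1 and blame any decline on toxicity. Yet abundance also depends on how the cell makes and removes RNA, and this blocker can rapidly push S far below 1. With G near 1 and mitochondrial DNA steady, that fits a specific effect. Isolated mitochondria do not reproduce it.

S could reflect binding or blocked translation. To separate them, test a morpholino around nucleotide 200, which should leave synthesis and RNA intact, and test thiamphenicol, which inhibits ribosomes. Translation remains only the proposed cause: for unknown reasons, such drugs lower, raise or leave COX1 mRNA unchanged in different labs.

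She must therefore measure S for every target in her own cells and establish silencing by labeling new proteins under emetine.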